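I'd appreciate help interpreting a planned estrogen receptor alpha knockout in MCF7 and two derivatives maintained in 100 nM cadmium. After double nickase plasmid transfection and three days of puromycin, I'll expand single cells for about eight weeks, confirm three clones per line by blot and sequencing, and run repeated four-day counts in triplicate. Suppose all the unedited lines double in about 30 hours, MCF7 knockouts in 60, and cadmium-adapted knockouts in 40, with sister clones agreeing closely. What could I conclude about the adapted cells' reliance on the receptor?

Clonal knockout methods work best when every gene copy is readily disrupted and the edited cells still grow. MCF7 is aneuploid, so a surviving ESR1 allele could mimic receptor independence. However, enough receptor to sustain faster growth would have to escape both blotting and sequencing across six adapted clones, which is unlikely.

MCF7 also depends on the receptor, so eight weeks of cloning favours cells that tolerate its loss. This may understate the acute effect in every line. To create the difference, though, chance compensation would have to favour both adapted derivatives consistently. Closely agreeing sister clones argue against that, and the recovery of slow parental knockouts shows that the procedure does not retain only fast escapees.

Growth rate varies inversely with doubling time, so knockout reduces net growth by 50% in MCF7 and by 25% in the adapted lines, from the same baseline. The cadmium-adapted cells therefore rely less on estrogen receptor alpha for sustained growth under these culture conditions, although it still contributes. The counts do not identify the compensating pathway or distinguish faster division from better survival.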